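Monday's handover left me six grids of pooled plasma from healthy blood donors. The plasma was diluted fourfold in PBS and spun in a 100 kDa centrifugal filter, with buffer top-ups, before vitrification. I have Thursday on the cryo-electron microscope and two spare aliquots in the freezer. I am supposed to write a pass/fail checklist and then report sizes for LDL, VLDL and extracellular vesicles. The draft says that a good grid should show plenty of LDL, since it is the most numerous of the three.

I should pass these grids on discernible VLDL, strike the LDL requirement, and size LDL from a separate preparation.

The draft confuses being plentiful with being visible. Those spins will have kept the antibodies and fibrinogen and only partly removed the albumin. Everything in the ice lands in one projection, so LDL gets lost in protein speckle even on a well-made grid. Following the draft, I would throw away good grids or start circling noise. A histogram of the convincing particles would lean toward large sizes.

My checklist will ask for thin vitreous ice containing filled spheres about 30–80 nm across with no bilayer. Speckle is allowed. Anything at 18–25 nm gets the label "putative LDL." I expect a vesicle of around 50 nm now and then, but finding none during screening is no reason to fail a grid.

One spare aliquot can go over a 35 nm size exclusion column for cleaner VLDL and vesicles. That strips out much of the LDL and HDL too, so I will use the other aliquot to pilot density ultracentrifugation for LDL.

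On Thursday I will begin with 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å², align the detector movies, and make sure I can see bilayers. Those first counts will tell me how many images to collect and what frequency to demand.

I will automate only the clear classes. For vesicles, I will train on membranes with liposomes as extra examples, since a whole-particle model would miss the scarce big ones. Hough circle fitting will handle broken rings. Each preparation needs its own hand-marked check, because accuracy on clean images may not carry over.

I cannot say how much LDL is hidden, as the evidence is qualitative. Spiking equal purified LDL into PBS and retentate will test it. My report will also warn that sticking to carbon distorts counts and that vesicles over 200 nm may flatten.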